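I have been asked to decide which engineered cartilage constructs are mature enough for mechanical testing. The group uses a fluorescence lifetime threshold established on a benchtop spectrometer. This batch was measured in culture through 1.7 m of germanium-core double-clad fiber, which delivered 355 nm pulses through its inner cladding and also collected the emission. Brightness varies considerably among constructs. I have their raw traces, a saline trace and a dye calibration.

First I must isolate the later pulse in each trace. The fiber's fluorescence comes chiefly from its launch end, about 17 ns ahead of the cartilage signal, and shares its spectrum. Leaving it in would lower the dimmest constructs' lifetimes most, so I could end up sorting by brightness.

I will cut at the valley, confirm that saline is flat afterward, and keep the full rise plus five to seven lifetimes. Then I will remove the baseline, take the centroid and subtract the instrument delay obtained from the similarly gated dye. Only those values get compared with the threshold.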